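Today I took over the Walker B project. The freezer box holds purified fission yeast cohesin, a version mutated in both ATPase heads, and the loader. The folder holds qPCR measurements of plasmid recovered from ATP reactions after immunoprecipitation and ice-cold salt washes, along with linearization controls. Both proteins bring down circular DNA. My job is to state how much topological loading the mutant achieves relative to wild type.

I cannot get that ratio from these measurements. The mutant can stall with DNA enclosed between loader and Smc3, outside the main ring. That enclosure withstands cold salt and lets linear DNA slide out, so the controls prove less than they seem to.

Prolonged warmth in salt removes it while sparing completed loading. I'll rerun both proteins, split the washed beads, and give half an hour-long incubation at 32°C in 750 mM NaCl without nucleotide, leaving half iced. I'll compare warm recovery over input, correcting for the split and subtracting no-nucleotide background. A time course will show whether the mutant's signal has leveled off.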